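An enzymologist would naturally assume that no change in signal means no step. Yet an enzyme changing shape can brighten a fluorescent ATP analog, while release of the cleaved product dims it. When release follows quickly, the two coincide, which is probably why a real step can go unseen.

Psychologists have a similar difficulty. They measure learning by how much people slow down when a practised sequence of key presses is replaced. But people start adjusting within a few repetitions, so averaging the whole block probably understates the initial stumble.

In both, a single number covers stages that behave differently, and one stage offsets or waters down another. Now try a planning question.

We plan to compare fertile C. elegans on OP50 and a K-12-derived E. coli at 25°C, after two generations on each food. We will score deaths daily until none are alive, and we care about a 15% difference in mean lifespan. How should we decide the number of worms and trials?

Sample size depends on the test, and the customary logrank test adds up observed minus expected deaths over every age. Under these conditions, diet mostly changes mortality before about day 10 of adulthood. That is our initial stumble. Afterwards, similar death rates dilute it, like the later key presses, and reversed rates subtract from it, like the departing product. Logrank can therefore miss your 15% even with a couple of hundred deaths per group.

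So prespecify the generalized Wilcoxon test, which weights early deaths, and choose worm numbers by simulating that test on curves that separate and then converge. Run both foods side by side, ideally in five or more independent trials, and stratify by trial. Report logrank too, but never turn its p-value into a limit on the effect. For that, give the difference in Kaplan-Meier mean lifespan with its confidence interval.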